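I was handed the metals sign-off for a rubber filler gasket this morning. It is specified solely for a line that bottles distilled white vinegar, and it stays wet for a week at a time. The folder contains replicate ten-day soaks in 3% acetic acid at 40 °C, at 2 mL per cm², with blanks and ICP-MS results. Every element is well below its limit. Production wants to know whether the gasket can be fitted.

My first question is whether the test liquid covers what this gasket will touch. Acid is not always the harshest extractant for rubber. Some formulations give up far more lead or nickel to 50% ethanol, so for a part meeting dairy or alcoholic products I would need both liquids and would judge each element on the higher value.

This gasket only meets vinegar, which is acidic and aqueous. That is the kind of food acetic acid represents, and an ethanol soak would describe a use the part does not have. I can assess the folder as it stands.

Contact lasts longer than a day, so ten days at 40 °C was the right exposure. Replicates and blanks are there, and nothing is near enough to a limit to need repeating. I will compare the acid values with the limits in the ordinary way and record a pass.

My sign-off will read: "Meets the metal release limits for the specified use with vinegar." Production can fit the gasket, and I am ordering no further extractions.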